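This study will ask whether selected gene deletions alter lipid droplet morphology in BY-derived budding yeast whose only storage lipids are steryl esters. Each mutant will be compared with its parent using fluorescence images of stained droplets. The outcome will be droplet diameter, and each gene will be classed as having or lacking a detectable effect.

Cultures will be grown at 37°C for 24 hours, alongside a seipin deletion control. At the usual 30°C, droplets in these cells can be sparse and small, and even seipin loss can appear mild. Warming increases droplet number and makes that defect pronounced, although the benefit is unproven for our candidates. It also alters membrane lipids, and viability will be checked. We will compare whole size distributions, because tiny and supersized droplets can cancel in means. A gene will be classed as negative only if the accompanying seipin control is clearly abnormal.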